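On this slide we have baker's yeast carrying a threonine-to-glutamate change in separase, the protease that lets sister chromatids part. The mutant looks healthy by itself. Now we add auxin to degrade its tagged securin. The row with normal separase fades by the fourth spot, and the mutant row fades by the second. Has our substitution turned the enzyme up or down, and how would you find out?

Most of you would cross it to a securin deletion for confirmation. Unfortunately, underactive and overactive separase can both make that strain sicker. And our auxin-treated cells are different anyway, because they keep some securin and may be suffering from separase let loose.

So turn the enzyme up deliberately. Put wild-type ESP1, the separase gene, on a centromeric plasmid in the degron control, and compare it with empty vector on auxin. Does growth fall? Then, and only then, read our fading mutant as turned up, and expect a weakened allele to grow better.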